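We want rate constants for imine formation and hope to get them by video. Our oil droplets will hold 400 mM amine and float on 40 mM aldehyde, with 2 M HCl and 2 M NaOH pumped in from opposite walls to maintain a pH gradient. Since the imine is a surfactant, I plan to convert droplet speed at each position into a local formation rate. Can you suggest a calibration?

First find out whether speed responds to imine at all. In an emulsion using this chemistry, those feeds drive paired vortices in a millimetre-deep well even when one reactant is missing. Your conversion could return a convincing rate where no imine forms. Clustering in that system does depend on the product.

Prepare the complete mixture, one lacking the 400 mM amine, and one lacking the 40 mM aldehyde. Run replicates at the same depth, feed rates and withdrawal rate. Map velocities averaged over 120 s, and measure clustering as a separate outcome.

If speeds are similar in all three, abandon speed as a rate signal. If only one omission changes them, suspect that reactant's own effect. A pronounced drop in both shows that imine contributes, but the excess speed still needs calibrating against an independent concentration measurement, such as NMR. Clustering would need calibration too before it could yield a rate.

Take your rate constants from direct chemical time courses at fixed pH, and adopt video only for a signal that passes both omissions and follows those measurements.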